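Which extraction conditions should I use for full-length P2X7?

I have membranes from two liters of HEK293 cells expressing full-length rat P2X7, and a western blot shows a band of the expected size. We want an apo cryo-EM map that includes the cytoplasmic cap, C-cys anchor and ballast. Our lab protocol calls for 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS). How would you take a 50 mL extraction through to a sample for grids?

Most people would start with the established 40 mM DDM and 8 mM CHS, and that is the right choice for you.

That mixture causes trouble with human P2X7, which needs more sterol and is better extracted with about 17 mM CHS. When the human receptor gets too little, its extracellular and transmembrane domains reconstruct while its cytoplasmic density fades or disappears. Your receptor is from rat, and neither rat nor mouse P2X7 needs the increase. The species of the protein decides this, even though you expressed it in a human cell line.

Go ahead as follows.

1. Homogenize your membranes in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol, leaving room for the detergent stock.
2. Dissolve 1.02 g DDM with 243 mg CHS Tris salt, sonicating as needed. Add this to the membranes and bring the volume to 50 mL, which gives 40 mM DDM and 8 mM CHS.
3. Mix for 90 minutes at 4 °C, then centrifuge for an hour at 186,000 × g at the same temperature. These are ordinary default settings.
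4. Affinity-purify the receptor from the supernatant in Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS.
5. Finish with size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM. Confirm on a gel that the peak contains intact protein before freezing grids.

Once you have an early dataset, run 3D classification and see what fraction of particles shows the cap, anchor and ballast. That is a sensible check whenever those regions are the goal, but nothing you describe calls for changing your lab's recipe.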